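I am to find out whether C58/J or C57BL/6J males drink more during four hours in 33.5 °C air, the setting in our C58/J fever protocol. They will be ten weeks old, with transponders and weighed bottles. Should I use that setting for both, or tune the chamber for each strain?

One group's calibration would be applied to another, which can carry false assumptions along. A CT size correction designed for iodine, for example, overcorrects calcium.

That matters when the setting stands in for a body temperature. C58/J, though cooler at rest, hold 39.5 °C at 33.5 °C and exceed 40 °C at the 38.5 °C that C57BL/6J need. Matching fevers therefore means calibrating each strain upward from a low start.

My question, however, specifies the air. The C57BL/6J will probably stay cooler, but that is part of their response to it, and tuning would change the exposure I must compare. I will run both at 33.5 °C, monitor as usual, and weigh the bottles.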